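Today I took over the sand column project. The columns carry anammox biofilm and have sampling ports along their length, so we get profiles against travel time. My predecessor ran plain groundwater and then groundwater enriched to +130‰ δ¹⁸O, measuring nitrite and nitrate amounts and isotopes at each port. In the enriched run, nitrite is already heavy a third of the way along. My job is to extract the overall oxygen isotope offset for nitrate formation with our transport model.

Profiles like these develop when nitrite trades oxygen with water rapidly as it travels. If our model misrepresents that exchange, enrichment enlarges the error, and even the overall offset, E ≈ ⅔δnitrite + ⅓δwater − δnew nitrate, can absorb it. Calibrating on both runs together would disguise this.

I need replicated runs at intermediate levels too, say +30 and +65‰. I'll calibrate each profile independently and graph every parameter against water δ¹⁸O, combining runs only if none trends. Any persistent drift gets reported as model uncertainty, with plain groundwater supplying my working, still unverified, value.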